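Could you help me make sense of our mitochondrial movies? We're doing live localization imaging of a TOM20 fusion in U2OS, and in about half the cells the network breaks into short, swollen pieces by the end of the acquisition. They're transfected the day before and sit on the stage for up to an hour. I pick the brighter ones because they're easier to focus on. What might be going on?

The likeliest cause is phototoxicity, made worse by choosing the brightest cells. Mitochondria fragment and swell readily under localization-level illumination, especially 405 nm, and bright cells carry more fluorophore to generate reactive oxygen. Use the least activation light you can, shrink the illuminated area, and start by halving the acquisition length. Shutter the lasers between short bursts, and excite at 561 or 640 nm if your label allows.

Overexpression comes next, since excess TOM20 can fragment or clump mitochondria by itself. Try a quarter to a half as much plasmid, and choose dim to moderate cells with long tubules. You can focus in transmitted light and hold position with the focus lock. A weakly expressing stable line is the better long-term fix.

The third possibility is the hour on the stage. Keep the medium at 37 °C, use CO2 or 20 to 25 mM HEPES, limit evaporation, and change dishes after about 30 minutes. If you use an oxygen scavenger or thiol buffer, try without it, because these can stress mitochondria directly.

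One dish should separate these. Take low-power snapshots of several bright and dim cells, run your usual acquisition on a few, and revisit them all at the end, including distant fields. Damage confined to imaged cells points to light. Bright cells that are abnormal from the start point to expression, while deterioration everywhere implicates the medium or stage. In your existing movies, also check whether fragmentation tracks starting brightness or time on the stage.

To validate the new settings, check that mitochondria remain tubular ten minutes after acquisition, as damage can be delayed. About 20 nM TMRE in a test dish will reveal lost membrane potential, provided its colour is free. Treat the swollen portions of existing movies as artefacts. If gentler settings give too few localizations, use SIM or Airyscan for dynamics and fixed cells for nanoscale detail.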